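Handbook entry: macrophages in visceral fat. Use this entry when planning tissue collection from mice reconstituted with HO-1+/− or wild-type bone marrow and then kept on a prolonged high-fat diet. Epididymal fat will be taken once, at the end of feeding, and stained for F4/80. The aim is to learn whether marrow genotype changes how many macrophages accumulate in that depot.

A single late count misleads when a normal value is offered as evidence of normal migration. That happens with HO-1+/− mice four days after thioglycollate, when peritoneal numbers resemble wild type despite reduced movement in transwells. For that question we add an LPS challenge and test unexposed cells in a transwell.

This protocol asks about accumulation itself, which the endpoint stain measures directly. The genotype's effect is also visible in this tissue: after prolonged high-fat feeding, HO-1+/− marrow gives less macrophage infiltration in visceral fat than wild-type marrow. Follow the standard procedure.

1. Collect both groups after the same time on the diet, because infiltration changes as obesity develops.
2. Record body and fat-pad weights, so that infiltration can be read alongside adiposity.
3. Sample the same region of the pad in every mouse, since macrophages are unevenly distributed through the depot.
4. Fix, embed and section all samples alike, taking several well-separated levels to avoid counting the same cells twice.
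5. Stain both groups together for F4/80, with a nuclear counterstain and a negative control. Shared batches keep staining variation from looking like a genotype effect.
6. Code the slides and choose fields by a fixed sampling rule. This stops the scorer from favoring conspicuous clusters.
7. Count F4/80-positive cells and total nuclei in each field, and express infiltration as a percentage of nucleated cells. Counts per field alone are affected by adipocyte size.
8. Combine the fields into one value per mouse, because the animal is the independent unit.
9. Compare the marrow groups and give the difference with its confidence interval, so that readers can judge its size.

The result answers the question whichever mixture of entry, exit, division and survival produced it. Score the endpoint sections as planned, and report the outcome as macrophage accumulation in visceral fat.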